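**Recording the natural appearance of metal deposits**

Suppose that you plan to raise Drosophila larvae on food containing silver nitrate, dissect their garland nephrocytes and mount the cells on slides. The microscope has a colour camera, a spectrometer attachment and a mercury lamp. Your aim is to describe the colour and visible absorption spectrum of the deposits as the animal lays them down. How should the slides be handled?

When formaldehyde-fixed garland cells are photographed to compare normal and severely defective silver uptake, their inclusions can be only yellowish. For that purpose, every sample, including silver-free controls, gets 10 seconds of mercury-lamp light through the DAPI filter, which appears to turn the inclusions brown.

Here, however, the original colour is the property being measured. Any change caused by light would spoil the measurement, whatever its chemistry. Follow the usual practice for photosensitive material. Store the slides in the dark, keep the mercury lamp shuttered, and record images and spectra promptly with dim, UV-free transmitted light.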